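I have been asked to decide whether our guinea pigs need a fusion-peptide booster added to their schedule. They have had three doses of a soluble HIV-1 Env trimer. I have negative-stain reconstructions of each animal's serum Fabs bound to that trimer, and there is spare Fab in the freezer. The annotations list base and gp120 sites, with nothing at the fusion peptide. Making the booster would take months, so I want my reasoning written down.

First I need to remap every guinea pig on a related, native-like trimer it never received, in a separate complex. My decision rests on a blank, and the immunogen alone can leave real antibodies unseen, especially at conserved gp41 sites such as this one. Perhaps dominant strain-specific Fabs obscure them, though that is untested. I will keep the original maps, since the new trimer may lose gp120 responses, and count anything seen on either. If the fusion peptide stays empty, I will check by competition binding before arguing that our schedule fails to target it.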